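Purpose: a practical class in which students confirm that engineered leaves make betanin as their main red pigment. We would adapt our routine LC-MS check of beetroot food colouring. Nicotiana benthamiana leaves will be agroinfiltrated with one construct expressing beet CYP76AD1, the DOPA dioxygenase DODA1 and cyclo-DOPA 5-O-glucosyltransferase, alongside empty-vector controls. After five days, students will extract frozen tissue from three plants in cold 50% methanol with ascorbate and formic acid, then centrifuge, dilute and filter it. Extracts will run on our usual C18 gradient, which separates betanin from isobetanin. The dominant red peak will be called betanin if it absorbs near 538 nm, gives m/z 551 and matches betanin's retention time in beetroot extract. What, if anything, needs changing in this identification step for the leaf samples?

The identification transfers from beetroot provided that neither the leaf nor the extraction supplies a different dominant red compound passing all three tests.

The enzymes are the first possible source. CYP76AD1 makes L-DOPA and cyclo-DOPA, while DODA1 makes betalamic acid, which can also condense with leaf amino acids. The resulting betaxanthins are yellow, absorbing near 470–480 nm. Unglucosylated betanidin is red but gives m/z 389, and oxidation products such as dopachrome differ in both spectrum and mass.

The host could contribute as well. Any anthocyanins induced by infiltration would fail the combined mass and retention tests, and should also appear in empty-vector leaves. Acylated or further glycosylated betanin might fragment to m/z 551 in the source, but would elute at its own retention time.

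True isomers are the harder case. Isobetanin shares the mass and spectrum, but the gradient already resolves it. A leaf glucosyltransferase might convert betanidin to the 6-O-glucoside, gomphrenin I. However, moving the sugar changes retention on C18, with this isomer eluting later than betanin, and the supplied transferase directs glucose to the 5-position. A dominant isomer hidden at betanin's retention time is therefore not a realistic concern.

The extraction reagents remain. Ascorbate limits oxidation, has no absorbance at 538 nm and elutes near the solvent front. Formic acid could promote epimerisation or esterification with methanol, but both are slow in cold, partly aqueous solution, and the products would be distinguished by retention or mass. Methanol can distort early peaks on injection, but the extracts are diluted first, and distortion would spoil a match rather than create a false one. Chlorophyll is poorly extracted by 50% methanol and is retained far more strongly than betanin. Leaf components may suppress ionisation, but the mass signal need only be detected, since the dominant red peak is judged by absorbance.

Nothing in the identification step needs changing. A dominant red peak that meets the three criteria and is absent from the empty-vector controls can be called betanin.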